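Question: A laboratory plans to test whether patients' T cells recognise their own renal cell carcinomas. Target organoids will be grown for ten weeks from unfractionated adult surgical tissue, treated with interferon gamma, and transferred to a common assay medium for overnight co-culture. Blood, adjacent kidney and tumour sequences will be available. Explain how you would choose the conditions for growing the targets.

Model answer: The assay assumes that cells grown from a tumour are tumour cells, although the starting material is heterogeneous. Any culture medium acts as a selection on such material, enriching the cells whose requirements it best meets. Those requirements must be measured, since genotype may predict them badly.

The rival population here is normal renal epithelium, which lacks the tumour's mutant antigens. If it dominates by week ten, tumour-specific T cells will find few targets, and a responsive patient could be scored as unresponsive.

The starting medium should contain EGF at 50 ng/mL but neither R-spondin1 nor A83-01. Adult renal carcinomas generally require EGF, even when VHL loss suggests otherwise. The other two benefit normal kidney and are dispensable for the tumours, although these rarely carry Wnt or TGF-β pathway mutations. The basis of this pattern is not known.

To verify the choice, equal numbers of cells from several tumours and adjacent kidney are plated in rich medium and in variants each missing one component. Two-week counts are expressed as fractions of the rich-medium count, and morphology is scored. An omission is selective when the tumour value stays near one and the normal value drops. The chosen omissions are then tested together over several passages, and the targets' mutations and copy number are matched to the parent tumour before T cells are added.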